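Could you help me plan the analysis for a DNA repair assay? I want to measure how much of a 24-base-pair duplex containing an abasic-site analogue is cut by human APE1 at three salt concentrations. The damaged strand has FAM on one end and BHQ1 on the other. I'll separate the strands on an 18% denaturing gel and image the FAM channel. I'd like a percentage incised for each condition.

Build the analysis around measuring how bright the uncut strand is in your gel. A 12-nucleotide FAM–BHQ1 RNA is known to retain over half its product's brightness on a denaturing gel. That isn't established for your DNA or gel recipe, but plan to check for it. Overestimating quenching would make incision look too low, and ignoring whatever quenching remains would make it look too high.

Run a reference reaction from time zero to its plateau, with no-enzyme and inactive-enzyme controls to identify the bands. Load matching amounts beside your salt series, image unstained and subtract background.

Divide the endpoint product signal by the starting uncut signal to obtain f. If incision is incomplete, divide by the amount the uncut signal fell, keeping the imager in its linear range. For each condition, percent incised is 100 × P/(P + f × S), where P is product and S is uncut strand.

Check that the denominator is similar across lanes and that a 50:50 mixture of stopped uncut and fully cut samples reads about 50%. Use that gel's factor for all three salt concentrations.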